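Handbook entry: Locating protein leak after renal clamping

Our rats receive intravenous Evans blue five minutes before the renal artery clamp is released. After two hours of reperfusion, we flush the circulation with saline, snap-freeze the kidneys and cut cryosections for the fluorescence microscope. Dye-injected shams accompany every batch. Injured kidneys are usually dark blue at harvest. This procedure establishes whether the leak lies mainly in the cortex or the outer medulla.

Most people would first image the dye itself, and here that is appropriate. Leaked Evans blue can go unseen in thin paraffin sections under brightfield, which is why those need albumin immunostaining. Our sections skip paraffin processing and are read by fluorescence, which detects far less dye than visible blue color requires.

1. Cut all sections at one thickness, because signal depends on the amount of tissue.
2. Air-dry them in the dark and image promptly without washing, since liquid can move unfixed protein.
3. Excite near 620 nm and collect near 680 nm to capture the dye's far-red emission.
4. Measure background on injured tissue from a rat given no dye, because damaged tubules and casts can autofluoresce.
5. Hold exposure constant and below saturation, so that animals can be compared.
6. Exclude vessel lumens, since congested vessels may retain dye despite flushing.
7. For each zone, report 100 × positive extravascular area / total extravascular area. Compare with shams, which show how much signal occurs without ischemia.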